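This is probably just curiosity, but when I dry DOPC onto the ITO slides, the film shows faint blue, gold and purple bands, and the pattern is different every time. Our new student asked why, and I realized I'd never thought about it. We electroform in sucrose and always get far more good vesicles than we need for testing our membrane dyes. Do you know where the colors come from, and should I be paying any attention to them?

The colors are thin-film interference, the same effect you see in soap bubbles or oil on a puddle. Since you're getting plenty of good vesicles, there's no need to change anything.

Some light reflects from the top of the lipid and some from the surfaces beneath it. Depending on the film's thickness, those reflections reinforce certain wavelengths and cancel others, so colorless DOPC looks colored. The bands are effectively a contour map of a film tens to hundreds of nanometers thick, with each bilayer contributing about 5 nm. The pattern changes because the solvent never spreads and evaporates the same way twice, leaving more lipid wherever its retreating edge pauses. The ITO is a thin film too, which explains its own tint and makes it hard to read an exact thickness from the color.

For your student, the appearance makes a handy check on spreading:

- Faint bands like yours are normal for a film spread by hand, and electroformation tolerates that unevenness well.
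- Whitish or greasy blobs are thick deposits, which tend to give more multilamellar vesicles. Using less lipid or spreading it farther fixes them.
- Areas with no added color may just be very thinly coated, and can still produce vesicles.

For a quick demonstration, have the student tilt a coated slide beside a clean one under white light. The colors shift with angle because the path difference between the reflections changes, which a pigment wouldn't do. Use a spare slide, so your real film isn't sitting in air and light while you admire it.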